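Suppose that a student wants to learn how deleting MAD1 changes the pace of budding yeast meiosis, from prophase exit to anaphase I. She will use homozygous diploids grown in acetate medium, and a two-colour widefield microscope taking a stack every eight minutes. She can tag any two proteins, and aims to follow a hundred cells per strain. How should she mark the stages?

She must choose visible events to represent stages, and then trust them in cells whose regulation she has altered. A sign that is unique to one thing in familiar material may be shared in new material. Thus primers thought to detect a single diatom genus also pick up a cold-water diatom from another genus in Arctic samples, swelling the tally.

The conventional choice, Cdc14 release from the nucleolus, would similarly count some earlier cells as anaphase cells and overstate the mutant's speed. For reasons not yet understood, mad1Δ and mad2Δ cells often release Cdc14 before their kinetochores split, although wild type and mad3Δ do not.

She should tag Rec8 with GFP and Mtw1 with tdTomato. Prophase exit is the reclustering of dispersed kinetochores, metaphase I begins when that cluster divides, and anaphase I begins with abrupt, sustained loss of bulk Rec8. She should not wait for complete disappearance, because some remains until meiosis II. Both intervals belong in her report alongside the total, as the mutant is slower in the first and faster in the second.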